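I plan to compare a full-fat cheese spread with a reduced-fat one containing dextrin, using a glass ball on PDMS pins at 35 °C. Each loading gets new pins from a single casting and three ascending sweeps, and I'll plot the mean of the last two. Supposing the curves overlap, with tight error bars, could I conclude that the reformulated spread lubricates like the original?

Best answer: Most people would ask about pins varying between castings, but yours all come from one.

I'd ask instead what the sample has been through by the time you keep a reading. When a test can permanently alter a material, later readings describe what the test has made of it. They can agree beautifully, and two materials needn't have changed equally.

Here, sliding probably merges fat droplets into a lasting film, which lowers and narrows the low-speed friction peak. Full-fat spreads tend to shift more than dextrin-rich ones. Gaps between recipes can also narrow in later sweeps, so you could report a match that the intact products don't have.

Build each representative Stribeck curve from first sweeps only. Load a fresh aliquot for every replicate, with the same resting time and no running-in, and average at each speed across aliquots. Compare the spreads at the boundary peak and at speeds chosen beforehand.

Average sweeps two and three separately, as evidence of shear stability. Each aliquot's fall in peak friction, (μ₁ − μ₃)/μ₁, shows how much it changed. Claim similar lubrication only if the first sweeps also overlap.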